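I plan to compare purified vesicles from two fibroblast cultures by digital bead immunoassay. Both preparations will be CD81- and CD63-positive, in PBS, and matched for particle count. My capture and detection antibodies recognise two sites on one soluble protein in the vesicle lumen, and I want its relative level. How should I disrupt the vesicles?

With any disruption step, ask what will remain detectable, because small features often outlast the structure that housed them. That causes trouble when lysis is meant to abolish a signal from two surface markers. Tween-20 can raise that signal, probably by making extra fragments that carry both.

Your antibodies, however, bind a single enclosed protein, and you want it to survive. You only need to give them access, and ordinary detergent treatment does that. Tween-20 exposes luminal cargo in cell-derived vesicles, and dividing the membrane can't create more copies of your protein.

Go ahead with Tween-20. Titrate up to 15%, choose the concentration giving the best signal over its blank, and treat both preparations identically. As in any immunoassay, make up standards and blanks in the same buffer and dilute the samples into range.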